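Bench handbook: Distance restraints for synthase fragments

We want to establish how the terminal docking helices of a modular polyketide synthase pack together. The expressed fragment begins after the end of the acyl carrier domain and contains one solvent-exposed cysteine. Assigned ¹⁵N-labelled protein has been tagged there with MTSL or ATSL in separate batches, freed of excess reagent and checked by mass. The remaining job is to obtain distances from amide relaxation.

ATSL can double peaks by restricting a phosphopantetheine arm to which it is attached. This fragment excludes the carrier domain and has no such arm, so keep ATSL as the reference.

1. Match buffer, concentration and temperature, because each affects relaxation.
2. Compare the ATSL and untagged spectra, as is routine, to confirm single peaks and an intact fold.
3. Measure amide proton R₂ in both batches and take Γ₂ = R₂(MTSL) − R₂(ATSL). This isolates the electron's contribution, which you can convert to distances normally.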